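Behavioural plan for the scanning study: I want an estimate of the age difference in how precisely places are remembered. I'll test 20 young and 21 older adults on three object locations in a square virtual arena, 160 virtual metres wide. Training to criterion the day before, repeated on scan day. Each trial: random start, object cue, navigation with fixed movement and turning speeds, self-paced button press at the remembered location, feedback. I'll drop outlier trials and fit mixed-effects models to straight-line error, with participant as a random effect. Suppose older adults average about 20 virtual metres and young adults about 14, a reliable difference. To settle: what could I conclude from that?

The measured quantity is the distance between a response and its target, so the question is whether anything besides memory could add 6 virtual metres to it.

One candidate is control of movement, since older adults may stop less exactly. Independent errors combine roughly in quadrature, so raising 14 metres to 20 would take about 14 metres of additional stopping error. That is implausibly large when participants have practised on two days, share the same speeds and can adjust their position before pressing the button.

A second is confusion between objects, or incomplete learning. If the targets were, for illustration, 60 metres apart, visiting the wrong one on roughly an extra one trial in eight would explain the gap. With only three objects, training to criterion, continuing feedback and outlier removal, that many surviving swaps is unlikely. Trimming would, if anything, tend to narrow the difference by removing more of the older group's large errors.

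A third is that straight-line error combines scatter with consistent displacement, such as a pull towards a wall or the centre. With scatter unchanged from an unbiased young group, older adults would need a steady offset of roughly 16 metres to account for the whole result. Feedback on every trial works against an offset that large, although a smaller one could contribute. The response coordinates can separate the two, by comparing each person's average position for an object with the spread around it.

The result would therefore support the conclusion that older adults remember these well-learned locations less precisely, in the ordinary sense of placing them further from the truth. The estimate is about 6 virtual metres, or roughly 40% more error, and should be reported with its model confidence interval. Both groups clearly know the locations, given the 160-metre arena. The finding is a difference between age groups on this task and does not identify the neural mechanism.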